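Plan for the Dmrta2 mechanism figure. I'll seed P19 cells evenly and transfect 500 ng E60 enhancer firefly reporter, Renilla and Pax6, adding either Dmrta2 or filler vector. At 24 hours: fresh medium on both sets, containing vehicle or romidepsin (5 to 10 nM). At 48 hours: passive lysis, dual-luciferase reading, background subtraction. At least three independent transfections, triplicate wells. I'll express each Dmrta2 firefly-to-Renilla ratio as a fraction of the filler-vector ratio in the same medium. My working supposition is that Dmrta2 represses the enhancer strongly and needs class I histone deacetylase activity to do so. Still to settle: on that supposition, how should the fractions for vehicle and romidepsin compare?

Let's draw four boxes, with filler and Dmrta2 each in vehicle and romidepsin. We divide within each medium, so the question is whether the drug does anything to one box that it doesn't do to its partner.

Romidepsin may well raise firefly output by itself, and it may raise Renilla too. But if it multiplies either signal by the same factor in the filler and Dmrta2 wells, that factor disappears from our fraction, however large it is. To mimic relief, it would have to favour the Dmrta2 wells, for example because the filler wells had reached a ceiling. We have no particular reason to expect that, and the raw readings would help us spot it. General drug stress is likewise shared between the partners.

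One thing that wouldn't cancel is a change in Dmrta2 abundance, since only one partner has that plasmid. Deacetylase inhibitors often boost expression from transfected promoters. More Dmrta2 would work against relief, but on our supposition the extra protein still depends on inhibited enzymes. Romidepsin is potent against class I deacetylases at these concentrations, so this is more likely to trim the effect than to erase it. A Dmrta2 and Pax6 blot would help us interpret its size.

We also have 24 hours of expression before the drug arrives. Firefly luciferase turns over within a few hours in cells, so the reading at 48 hours mostly reflects the treatment period, with little carried over from earlier repression.

We therefore expect a fraction well below 1 in vehicle and a clearly higher fraction, closer to 1, in romidepsin. Relief may be partial, because inhibition need not be complete. That shift would support a requirement for class I deacetylase activity, though it would not by itself show that Dmrta2 recruits the enzymes directly.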